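Average with the close-cell crystal first

In at least one two-domain protein in a cubic crystal form, cross-crystal averaging of a weak 3.5 Å selenomethionine map with a roughly 4 Å native crystal whose cell edge is 1–2% longer improves the map enough to identify a domain, where density modification alone does not. The same procedure with a 3 Å crystal whose edge is about 6% shorter reportedly gives uninterpretable maps. The usual choice is the partner with the best resolution and Rmerge, which can leave you with nothing to build.

The shrunken crystal differs in packing and by a hinge twist within one domain, but the cause of the failure is unproven. The twist could prevent one operator from superimposing the molecule in both cells, or the assumed starting operator could be too far off to refine.

With weak phases, one crude mask and an assumed operator, average first with the close-cell crystal, even if its resolution is worse and its Rmerge is twice as high. It should still be non-isomorphous, because an isomorphous partner adds little new phase information. Expect to assign domains, although one can still fit poorly, and a complete model needs the higher-resolution data.

Then phase the shrunken crystal by molecular replacement, using each domain's averaged density as a separate search model. Density locates a poorly modelled domain that crude coordinates miss, though only as a borderline hit. Either kind of search places a well-modelled domain confidently. A workable way to handle a borderline top hit (Z about 6) is to try it if its rotation and translation put it close to the confident solution, and to build only if the combined phases make both domains interpretable.

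Whether cell closeness predicts success for other proteins, space groups or cell differences is unproven. The advantage is also known only for a close partner with high multiplicity and strong outer-shell signal, so look at I/σ before relying on yours.

Outside these conditions, still start with the close cell, but check the choice. Run the same mask and protocol with the close-cell partner, the best-diffracting partner and no partner, and compare map connectivity. If neither partner beats the no-partner run, recheck indexing, hand, mask and starting phases before blaming domain motion. If either does, continue with the better map. When that map comes from the close partner, use its domain densities to search the higher-resolution crystal.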